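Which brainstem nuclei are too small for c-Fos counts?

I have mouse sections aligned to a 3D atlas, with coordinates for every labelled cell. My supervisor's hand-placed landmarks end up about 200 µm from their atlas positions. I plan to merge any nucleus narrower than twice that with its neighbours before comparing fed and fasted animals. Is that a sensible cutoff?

Don't merge yet. Your cells are displaced by registration error, whereas the 200 µm may mostly reflect your supervisor's marking, including consistent mistakes that repeats would miss.

Reslice the atlas like your sections, apply saved shifts, rotations and realistic warps, and change the contrast. Run your unchanged pipeline, and have her mark the unregistered stack blind, choosing sections herself. Report three distances: her correctly mapped marks versus the atlas landmarks, the pipeline's mapping versus the true mapping, and her pipeline-mapped marks versus the landmarks. Base your cutoff on the second, leaving extra room because simulated tissue lacks tears and individual anatomy.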